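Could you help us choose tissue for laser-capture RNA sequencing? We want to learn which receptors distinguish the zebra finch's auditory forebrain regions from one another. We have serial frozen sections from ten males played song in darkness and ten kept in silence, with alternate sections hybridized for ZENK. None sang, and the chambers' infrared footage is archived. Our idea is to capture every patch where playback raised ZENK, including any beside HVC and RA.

Score that footage before cutting anything. Finches often hop when they hear song, even in darkness, and hopping induces ZENK lateral to HVC and RA and around the anterior song nuclei. You could end up describing the receptors of movement areas as auditory.

1. Have someone blind to treatment tally hops, steps and wing movements for all twenty birds, covering the session and the previous hour.

2. Derive a stillness limit from resting controls without consulting the sections, as no validated limit exists. Only awake, nonsinging birds within it, from either group, should define your targets. Report the exclusions, which may favor less responsive birds.

3. See whether enough remain. You might lose half the listeners or more, though that estimate has little evidence behind it. Treat your footage as a pilot: if a fraction p qualifies and you need n, test about n/p in total. Add those birds before paying for sequencing.

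4. Keep the movers as a separate group, ideally alongside birds that move without playback.

5. Quantify song nuclei, auditory borders such as the HVC shelf and RA cup, and adjacent movement areas separately. They can be tens of micrometers apart, so a generous capture outline will mix them.

6. Plot regional expression against movement. Because it can saturate, try log(expression) = a + b × log(1 + movements) + c × playback, coding playback as 0 or 1. Trust the separation only if the groups overlap in movement.

7. Inspect cerebellar lobule VI and the anterior striatum. If either is induced in a supposedly still bird, rewatch its footage.

Capture the regions where still listeners exceed still controls. Label patches induced only in movers as movement-associated. Keep parts of the posterior lateral nidopallium and adjacent ventral mesopallium if they pass your test, since they can respond independently to both hearing and movement.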